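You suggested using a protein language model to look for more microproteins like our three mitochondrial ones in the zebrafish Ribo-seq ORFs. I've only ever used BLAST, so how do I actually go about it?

You turn each protein into a numerical vector, then rank ORFs by similarity to your three. Translate the ORFs into a FASTA file, including your three and removing stop symbols. In a Colab GPU notebook, run the fair-esm extract.py script with esm2_t33_650M_UR50D and --include mean.

Calculate Manhattan distances on the unnormalised vectors with scikit-learn, separately for each query, smallest first. Also try cosine similarity after subtracting the dataset's average vector. Plain cosine can bury short relatives in large searches, though that may not hold for this model. There are no E-values, so add known relatives, such as human orthologues, to the full set and keep whichever method ranks them higher.

Inspect the top fifty per query for good reading-frame periodicity, conservation in other fish, and targeting or membrane segments using TargetP and DeepTMHMM. Hits may simply be other small membrane proteins, so confirm localisation by tagging. Run jackhmmer alongside, as it's better evidence of actual homology.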